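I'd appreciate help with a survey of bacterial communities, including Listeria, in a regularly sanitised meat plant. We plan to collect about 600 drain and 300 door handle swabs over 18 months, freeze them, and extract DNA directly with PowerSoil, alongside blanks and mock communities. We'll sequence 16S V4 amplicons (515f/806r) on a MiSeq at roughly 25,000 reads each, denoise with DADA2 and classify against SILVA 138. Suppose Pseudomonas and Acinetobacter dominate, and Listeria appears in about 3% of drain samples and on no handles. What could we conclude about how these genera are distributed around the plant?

You could conclude that Pseudomonas and Acinetobacter dominate the bacterial DNA at the sampled sites, assuming clean blanks, and that Listeria DNA reaches detectable proportions in a few drains. You could not conclude that Listeria is confined to those drains or absent from handles.

At 25,000 reads, a genus needs to make up roughly 0.01 to 0.1% of the community to be detected dependably. A drain swab carrying ten million bacteria could hold hundreds of Listeria cells and give no reads that survive denoising. Listeria is usually a minor community member, so 3% probably understates its occurrence. Handles carry little biomass, and a few cells are easily lost during swabbing and extraction.

Sanitiser-killed cells also leave amplifiable DNA, so detection does not establish that any of these genera were alive, and V4 cannot reliably separate L. monocytogenes from its harmless relatives.

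To map Listeria, collect paired swabs into neutralising buffer and run selective enrichment culture without freezing, then identify and type the isolates.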